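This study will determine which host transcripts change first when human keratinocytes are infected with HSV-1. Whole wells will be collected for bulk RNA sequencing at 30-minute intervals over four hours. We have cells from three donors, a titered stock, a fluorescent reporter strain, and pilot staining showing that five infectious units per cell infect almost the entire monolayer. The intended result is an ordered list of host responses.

**Infection.** Ordering responses requires each well to approximate one stage. Cold binding followed by 37°C leaves onset scattered over hours, apparently largely through variation inside the nucleus, which stricter entry control cannot remove. We will therefore shift rapidly to 39°C and hold it, after one hour of binding at 4°C and one cold PBS wash. We will use a multiplicity of 20, which brings median onset closer to the earliest onset even when infection is already nearly complete.

**Validation.** Support comes mainly from a heat-responsive reporter in Vero cells, so we will first compare 37°C and 39°C in keratinocytes. A few hundred nuclei per well will be imaged every ten minutes. Onset will be where a quadratic fitted to each early trace meets baseline. We will compare interquartile ranges across replicate wells and confirm any narrowing with a native viral gene.

**Contrasts.** Because heat alters host transcription, each sample will be compared with a 39°C mock matched for donor and time. Responses requiring normal temperature will be studied at 37°C, accepting coarser timing.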